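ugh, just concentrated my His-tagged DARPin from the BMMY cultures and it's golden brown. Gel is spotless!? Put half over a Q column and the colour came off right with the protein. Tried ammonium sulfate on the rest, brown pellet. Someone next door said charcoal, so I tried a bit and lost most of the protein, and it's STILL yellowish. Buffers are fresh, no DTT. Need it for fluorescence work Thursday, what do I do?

That's most likely Pichia pigment from the methanol induction stuck to your DARPin. Your best shot for Thursday is washing it on nickel with the detergent LDAO, which can dislodge the pigment. Don't substitute Triton X-100. It may not suit every protein, so skip further charcoal and pilot a tenth today:

- Exchange into 20 mM Tris, 150 mM NaCl at pH 8 and bind. Keep the flow-through, as redissolved pellets can bind poorly.
- Wash with 20 column volumes of buffer containing 1% LDAO, then 30 without detergent.
- Elute with 300 mM imidazole and collect the monomer by SEC.
- Check binding and background fluorescence at your assay concentration and wavelengths. A faint tint may be harmless, especially with a far-red dye.

If LDAO fails or isn't available, wash with 20 column volumes of 6 M guanidine at pH 8, then 20% isopropanol in buffer if needed. Step into native buffer before eluting, since DARPins usually refold well.

Colour that survives all this may be covalent, so start a backup now. Use overnight E. coli expression if you have a suitable plasmid, or induce washed Pichia cells for 24 to 48 h in buffered minimal methanol medium.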